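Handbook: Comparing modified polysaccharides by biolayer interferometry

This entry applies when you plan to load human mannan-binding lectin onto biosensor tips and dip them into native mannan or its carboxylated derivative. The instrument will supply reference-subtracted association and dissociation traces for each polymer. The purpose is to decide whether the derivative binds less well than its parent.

1. Test both polymers at 5, 30 and 100 mM calcium chloride. In bead sandwiches, higher calcium partly repairs carboxylated mannan's signal loss, so one buffer may mislead. Whether tips behave similarly needs checking.
2. Match baseline, sample, dissociation and blank wells to each level, so conditions stay constant.
3. Dilute below saturation, because a ceiling can hide changes.
4. Report all levels if the gap varies. The cause is unknown, so do not favour the narrowest gap. Decide using a measurement at your application's calcium concentration.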